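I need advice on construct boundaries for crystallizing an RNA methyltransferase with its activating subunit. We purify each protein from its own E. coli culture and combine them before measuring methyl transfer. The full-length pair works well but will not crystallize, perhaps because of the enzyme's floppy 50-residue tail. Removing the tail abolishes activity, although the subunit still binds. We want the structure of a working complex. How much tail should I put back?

You may not need any, so retest the deletion before choosing boundaries. The subunit could be shielding an aggregation-prone surface. Intact enzyme made alone may recover because its tail recruits the subunit, while tailless enzyme may need protection during synthesis. Neither binding nor your working full-length pair excludes this.

Co-express the subunit with each candidate, including full length and the complete tail deletion. Purify through a tag on the enzyme's unaltered end, gel filter, and discard aggregates. Quantify both proteins on a calibrated gel, then assay equal enzyme concentrations, adding free subunit until the rate levels off. Run your mixed preparations alongside, and divide each rate by that of full length made the same way. Subunit alone and a co-expressed catalytically dead mutant will expose contaminating activity.

If co-expression rescues the deletion, take that preparation into crystal screens after measuring its kinetics, since rescue could be partial. If it forms a soluble, unaggregated complex that remains inactive, restore the tail in stages. Evidence for such rescue is narrow, so let your own comparison decide.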